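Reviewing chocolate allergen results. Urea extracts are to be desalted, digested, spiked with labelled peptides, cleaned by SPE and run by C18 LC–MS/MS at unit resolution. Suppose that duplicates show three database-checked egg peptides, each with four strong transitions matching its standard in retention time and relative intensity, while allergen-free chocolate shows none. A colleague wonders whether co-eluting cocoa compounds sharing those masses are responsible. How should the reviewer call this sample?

I start from what the instrument detects: ions that pass a precursor mass window and yield a selected fragment at a particular time. At unit resolution, cocoa's many polyphenols and peptides could certainly contribute to an individual transition. To explain this result, though, they would have to supply four fragments in the right proportions at the labelled standard's retention time, and then do so again for two other peptides. If egg were absent, I would expect an occasional stray peak with the wrong ratios, probably also in the allergen-free chocolate. Even allowing for a different cocoa blend in that control, twelve matching transitions are not a credible coincidence.

Could the signal instead be unlabelled peptide contaminating the labelled standards? That would match both retention and ratios, but it would appear equally in the allergen-free chocolate taken through the same spiking procedure, and that is clean.

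I would call this sample positive for egg protein, with identity confirmed by three specific peptides in duplicate. Cocoa interference does not justify an inconclusive call or further confirmation. Stating how much egg is present is a separate matter requiring suitable calibration, because standards added after digestion do not correct for extraction or digestion losses.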